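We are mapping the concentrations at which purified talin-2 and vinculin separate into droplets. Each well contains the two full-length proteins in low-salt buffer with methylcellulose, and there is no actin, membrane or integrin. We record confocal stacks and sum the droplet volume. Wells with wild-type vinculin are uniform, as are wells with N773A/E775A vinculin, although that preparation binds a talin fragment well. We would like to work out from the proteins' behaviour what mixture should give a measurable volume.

The telling detail is that binding was tested with a talin fragment, whereas the wells contain closed, full-length talin. The requirements follow from how a droplet assembles.

1. Droplet volume reflects protein joined into an extended network. Talin dimers must therefore be linked to one another, so retain talin's dimerisation domain.

2. Nothing else in these wells opens talin. Vinculin must be open enough to engage it unaided, which is more demanding than binding an exposed site.

3. Two contacts hold vinculin's head to its tail, and either can keep it too closed. N773A/E775A weakens just one, so a uniform well is expected.

4. Keeping only the talin-binding D1 domain removes autoinhibition but also yields no droplets, probably because it cannot connect dimers.

5. The protein must therefore remain full length with both contacts disrupted. In human vinculin, combine N773A/E775A with K944Q/R945Q/K1061Q. These five changes suffice, although fewer might work.

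To test this, premix that mutant with talin-2. Dilute into 10 mM imidazole at pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), with an oxygen scavenger. Count the salt arriving with the stocks, because condensation is sensitive to it. Take equimolar mixtures from 1 to 6 µM as a first guess, and sum droplet volume after one hour at room temperature.

The reasoning also supplies the controls. Adding A50I blocks talin binding and should abolish droplets, deleting talin's dimerisation domain should strongly suppress them, and wild-type vinculin should fail. Liquid droplets should be round, fuse and recover after bleaching, with recovery slowing as they age.

The two-contact requirement is established only in low-salt, crowded solution. In another buffer, compare the double and fivefold mutants directly.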